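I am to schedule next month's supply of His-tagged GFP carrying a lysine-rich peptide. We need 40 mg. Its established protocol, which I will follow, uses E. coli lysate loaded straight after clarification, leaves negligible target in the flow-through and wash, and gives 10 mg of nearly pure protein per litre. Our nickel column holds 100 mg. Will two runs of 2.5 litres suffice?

Overloading is the obvious worry, but 25 mg per run is well within capacity.

What gives me pause is that everything depends on one small binding site being reachable. Covered sites make plentiful material seem scarce. Amyloid fibrils grown with an amphipol polymer barely light up their reporter dye, possibly because the polymer coats them. Cationic fusions can likewise slip past nickel, perhaps through tag masking, and then benefit from overnight sarkosyl treatment.

That loss, however, would put target in the flow-through or wash, and this construct leaves almost none there. A detergent has nothing to rescue. I will book two ordinary runs, clarifying and loading on the day of lysis. They should give about 50 mg, leaving 10 mg spare.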